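A ratio can move because its denominator moves, while the quantity of interest does something else entirely.

When one face of a mouse ear receives repeated ultraviolet light, its deeper skin gains pigment. The shaded face seems a natural reference, but it loses pigment, for unknown reasons, so comparing faces exaggerates the gain.

In zebrafish gene editing, a modified guide RNA can raise the share of edits that are exact. It does so mainly by reducing faulty edits, without detectably adding exact ones. In both cases, the numerator gets credit for a change beneath it.

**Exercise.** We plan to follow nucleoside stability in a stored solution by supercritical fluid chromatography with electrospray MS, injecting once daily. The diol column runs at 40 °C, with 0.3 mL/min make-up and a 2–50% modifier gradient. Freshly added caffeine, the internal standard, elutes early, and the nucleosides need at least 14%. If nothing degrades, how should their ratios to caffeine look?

**Solution.** Like the shaded skin or the edit count, caffeine can vary on its own, since it is measured apart from the analytes. Its variation, however, is scatter with no fixed direction. In CO2-rich mobile phase its area can vary by roughly 15%, probably through spray pulsing, despite make-up flow and stable retention. Expect jagged curves, with any high caffeine reading mimicking degradation.

Because this fault arises during measurement, try changing the measuring conditions. Start at 10% modifier, a few points below the first nucleoside. That setting has only preliminary support, so compare about six injections at each start, examining raw areas as well as ratios. Confirm that the nucleosides stay resolved and caffeine clears the solvent front. If it doesn't clear, choose a standard eluting among them.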